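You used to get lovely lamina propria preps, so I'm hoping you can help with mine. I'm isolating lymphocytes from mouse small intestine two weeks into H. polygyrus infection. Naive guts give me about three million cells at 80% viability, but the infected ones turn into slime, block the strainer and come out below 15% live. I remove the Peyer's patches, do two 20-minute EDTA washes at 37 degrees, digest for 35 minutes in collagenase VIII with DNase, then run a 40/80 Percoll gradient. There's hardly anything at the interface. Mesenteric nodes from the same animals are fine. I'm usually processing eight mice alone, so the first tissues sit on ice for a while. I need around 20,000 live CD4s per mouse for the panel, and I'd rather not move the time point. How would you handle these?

Most likely, mucus and slow processing are killing the cells. Day 14 is notoriously difficult, so I'd take two to four mice per session, killing each only when you can process it immediately.

Take a consistent 8 to 10 cm proximal segment, remove fat, patches and worms, and gently wipe off the mucus on wet paper. Shake in calcium- and magnesium-free HBSS until clear, then do three 10-minute washes in warm 2 mM EDTA. If slime persists, include 1 mM DTT in the first. Rinse well, because EDTA inhibits collagenase.

Overdigestion is the next suspect. Start with 0.5 mg/ml collagenase VIII and 50 to 100 µg/ml DNase in warm medium with serum. Quench cold and strain through 100 µm mesh. Skip the gradient, where mucus traps cells, or pellet through 30 to 40% Percoll if debris is overwhelming.

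Pilot this on two infected mice and one naive, comparing 15, 25 and 35 minutes of digestion. Count live CD4s with beads before and after Percoll. Death that rises with time implicates digestion, while a drop afterwards implicates the cleanup. You can reach 20,000 even from an ugly prep.

If it still fails, try the published protocol for helminth-infected intestine from Ferrer-Font and colleagues, or keep day 14 using mesenteric nodes for flow and gut sections for tissue T cells.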